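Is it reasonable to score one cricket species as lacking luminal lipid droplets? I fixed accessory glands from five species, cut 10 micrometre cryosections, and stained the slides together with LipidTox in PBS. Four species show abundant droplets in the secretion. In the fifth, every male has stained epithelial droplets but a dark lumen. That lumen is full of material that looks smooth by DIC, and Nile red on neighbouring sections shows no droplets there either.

A hasty verdict of "unknown" would throw away a sound negative. That caution belongs to glands stained whole, where dye has to cross the epithelium to reach the secretion. The wall can exclude it in one species while close relatives stain well, so those glands must be opened and restained before anyone scores an absence.

You stained cryosections. The blade had already exposed the secretion, and the dye solution lay directly on it. Puncturing further glands would tell you nothing new about access.

Go ahead and read the slides normally. The lumen still contains material, so the secretion did not fall out. The four species processed alongside show that droplets survive your preparation and take up stain. A second dye agrees, and DIC reveals no unstained globules that need explaining.

Score the fifth species absent and the others present. Use the phrase "no detectable neutral lipid structures", state that staining followed sectioning, and describe the smooth material separately. Avoid calling the secretion lipid-free, because polar or finely dispersed lipid could still be there.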